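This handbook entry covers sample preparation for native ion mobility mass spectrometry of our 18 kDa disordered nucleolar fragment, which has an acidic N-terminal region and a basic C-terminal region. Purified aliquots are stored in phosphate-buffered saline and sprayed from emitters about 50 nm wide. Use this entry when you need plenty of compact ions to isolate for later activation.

1. Exchange the aliquot into 20 mM ammonium acetate. Low ionic strength preserves the attraction between the acidic and basic regions that closes up the chain.

2. Do not raise the ammonium acetate concentration. Volatile ions also screen charges, favouring extended, highly charged protein ions.

3. Leave out NaCl, although the emitters tolerate it. Expansion in solution outweighs any tightening by sodium adducts.

4. Spray gently and choose an intense, low-charge ion after confirming that its mobility is compact. Few proteins have been examined this way, so check against a saltier aliquot across all charge states.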